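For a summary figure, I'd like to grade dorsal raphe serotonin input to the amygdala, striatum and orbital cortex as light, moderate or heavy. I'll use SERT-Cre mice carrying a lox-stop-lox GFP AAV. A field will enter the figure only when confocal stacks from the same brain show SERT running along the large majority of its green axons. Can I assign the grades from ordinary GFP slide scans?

Yes. GFP can mislead when a field is called serotonergic solely because the injected cell bodies look specific, since these vectors can also express without Cre. Your inclusion rule already establishes the identity of the axons in every field you will grade.

In such fields, GFP gives the right broad picture. Whether the few remaining fibers are stray labeling or faintly stained serotonin axons makes little difference to three coarse categories. Keep the scanner settings and grading criteria constant, and assign your grades from the GFP scans as planned.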